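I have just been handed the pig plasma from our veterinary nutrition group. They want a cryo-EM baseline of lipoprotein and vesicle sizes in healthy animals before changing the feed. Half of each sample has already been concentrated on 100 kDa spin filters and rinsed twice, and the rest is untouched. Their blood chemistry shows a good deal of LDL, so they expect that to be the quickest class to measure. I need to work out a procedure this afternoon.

I can't assume that plentiful means visible. Those filters will have kept the antibodies, the fibrinogen and some albumin, rinses notwithstanding. I can estimate the overlap by multiplying molecules per volume by particle footprint and ice thickness, which gives around fourteen albumins on each LDL for neat human plasma in 100 nm ice. Even a diluted retentate can bury LDL while VLDL shows through, and my baseline would come out too large.

My first job, then, is to divide the work. The filtered halves will do for spotting VLDL. Some untouched plasma can go over a 35 nm size exclusion column for a clean look at VLDL and vesicles. That also strips out much of the LDL and HDL, so I'll save a portion for LDL sizing by NMR or a trial density spin.

For the pilot, I'll align direct-detector movies taken at 0.55 nm per pixel, −5 µm defocus and about 32 electrons/Å², and make sure bilayers are resolved.

I'll keep a filtered-plasma grid if its ice is thin and vitreous and I can see solid spheres of about 30–80 nm lacking a bilayer. I won't fail it for grain, indistinct LDL or an absence of vesicles, which should be occasional and near 50 nm. Anything of 18–25 nm gets marked putative. My pilot tallies will set the frequency cutoffs and image totals.

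Software comes next, for visible classes only. I'll teach the vesicle model bilayers using liposomes, since learning whole particles would miss the rare big ones. A Hough circle transform will give diameters despite partial rings and carbon edges. I'll annotate images from each preparation myself to check it, because protein degrades detection.

What is known about this masking is qualitative and may not transfer exactly to pigs. I'll therefore image one dose of purified LDL in buffer and an identical dose in pig retentate. My report must also explain that sticking to carbon prevents counts from giving concentrations, and that vesicles over 200 nm may be flattened.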